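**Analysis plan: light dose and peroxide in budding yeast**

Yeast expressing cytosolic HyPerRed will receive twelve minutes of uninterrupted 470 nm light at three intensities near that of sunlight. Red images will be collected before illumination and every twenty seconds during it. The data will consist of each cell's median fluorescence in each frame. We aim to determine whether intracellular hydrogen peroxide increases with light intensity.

Sustained blue light can bleach HyPerRed more than peroxide brightens it. We therefore expect raw traces to stay flat for about two minutes and then fall, most steeply at the highest intensity, even as peroxide accumulates. That timing rests on limited evidence, so we will measure it ourselves.

We will image peroxide-insensitive C199S cells identically at all three intensities. After normalizing every cell to its pre-light value, we will divide each sensor value by the C199S mean for that intensity and time. Ratios above 1, meaning less fading than the control, will indicate increased peroxide.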